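When part of a model is fixed wrongly, the parts left adjustable bend to make up the difference. In extracting plants with supercritical carbon dioxide, one may assume that solvent strength alters only speed. Yet weaker solvent can also lower the final yield, possibly because the plant retains some product. The model reads this as slowness, and promises too much from a longer run.

Similarly, a thin polymer film levels faster when it can slip over its support. A model with slip set to zero matches the profile by making the liquid too runny. The cure is to measure viscosity separately, on a surface where the film cannot slip.

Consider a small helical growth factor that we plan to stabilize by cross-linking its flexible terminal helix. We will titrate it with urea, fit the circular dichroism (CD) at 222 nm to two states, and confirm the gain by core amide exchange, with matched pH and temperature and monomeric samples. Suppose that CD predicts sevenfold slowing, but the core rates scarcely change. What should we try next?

The fixed element is the number of states. If the terminal helix melts separately, the fit has no term for it, just as the other models have none for retained product or slip. The cross-link's local benefit would then swell the global free energy. Repeating the titration would reproduce that error, while abandoning the variant might waste useful local protection.

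A two-state CD fit can greatly exaggerate the global gain from stabilizing a labile helix. The evidence comes from insulin and the explanation is unproven, so here it is a suspicion to test. As with viscosity, obtain the doubtful quantity independently: calculate RT ln(PF_variant/PF_parent) from the protection factors (PF) of the slowest amides, under conditions where refolding outpaces chemical exchange. Then examine the cross-linked helix with early one-dimensional spectra and limited proteolysis. If stabilization is local, some nearby amides should slow more than the core, any lines broadened by conformational exchange in the parent may sharpen, and cleavage should be delayed.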